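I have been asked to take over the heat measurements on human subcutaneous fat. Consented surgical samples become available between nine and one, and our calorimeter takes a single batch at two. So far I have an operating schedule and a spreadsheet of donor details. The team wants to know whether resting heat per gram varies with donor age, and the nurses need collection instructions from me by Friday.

My earliest sample will wait five hours, so the transport container is my biggest decision. I would normally send an ice box. But mouse brown and inguinal fat give less basal heat after hours on ice, and brown fat can lose about half even in BIOPS, despite rewarming. Both keep their output for up to six hours in warm nutrient medium.

I will therefore supply high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin in a 37 °C carrier, and ask for immediate immersion. I will also log excision times and try to spread donor ages across them.

The mouse evidence is thin, and human fat needs its own validation. Before starting, I need comparable tissue taken early and just before loading, ideally during one long operation. Across several donors, I will calculate the held-to-fresh ratio of blank-corrected basal heat per gram, with its confidence interval. An isoproterenol challenge would be easier, but it cannot answer my question, because tissue with a depressed baseline can still respond fully.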